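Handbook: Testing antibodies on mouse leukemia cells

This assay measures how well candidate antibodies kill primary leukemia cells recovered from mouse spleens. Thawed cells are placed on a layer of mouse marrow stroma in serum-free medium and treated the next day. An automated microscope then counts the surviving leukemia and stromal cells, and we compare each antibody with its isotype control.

1. Three days before thawing, rinse spare stromal dishes, about 70% confluent, with PBS and add serum-free assay medium to condition it.
2. On thawing day, centrifuge that medium to remove loose stroma. Immediately suspend the leukemia cells in the undiluted supernatant, because cells added in fresh medium can detach the monolayer and corrupt counts.
3. Leave each well's medium in place and gently add half that volume of suspension, giving one third conditioned medium.
4. Compare both media initially, checking for holes and similar responses, because the limited evidence comes from human cocultures.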